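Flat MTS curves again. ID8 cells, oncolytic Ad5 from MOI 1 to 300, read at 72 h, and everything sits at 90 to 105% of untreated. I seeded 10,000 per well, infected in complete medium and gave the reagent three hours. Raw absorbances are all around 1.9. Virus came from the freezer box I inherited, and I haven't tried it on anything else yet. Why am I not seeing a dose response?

Most likely ID8 isn't being killed, because human Ad5 replicates very poorly in these mouse cells. Your assay could also hide modest killing: 10,000 cells will overgrow by 72 hours, and 1.9 is probably near saturation. The inherited virus may have lost titer too.

Run ID8 beside A549 at MOI 0.1 to 1,000, seeding about 1,500 and 4,000 per well respectively. Infect for two hours in 2% serum, top up, and read on days 3 and 6. Shorten MTS to about an hour, aiming for untreated readings near 1.0, with medium blanks and a detergent-killed control. Look at the wells first.

If A549 survives too, titer the stock on HEK293 or replace it. If only A549 dies, ID8 is resistant to killing, so measure oncolysis in a human ovarian line such as OVCAR-3. Before dropping ID8 from any immune studies, blot for E1A at 24 and 48 hours, since an infection that stalls early may still provoke an antitumor response in mice.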